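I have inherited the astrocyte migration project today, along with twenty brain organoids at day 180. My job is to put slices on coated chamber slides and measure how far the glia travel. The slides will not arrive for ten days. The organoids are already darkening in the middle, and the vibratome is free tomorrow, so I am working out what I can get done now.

I should keep the organoids whole until the slides are ready, then cut, rest the slices for 1–3 hours, and plate that day. Sectioning tomorrow might spare some core tissue, but ten days adrift could leave me with slices that will not adhere, and therefore no migration. I can tolerate the dark middles, which usually fall away and leave a living band that settles and sends out cells. The evidence on timing is thin, so if I ever need to store slices, I will first check their attachment beside fresh ones from the same batch.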